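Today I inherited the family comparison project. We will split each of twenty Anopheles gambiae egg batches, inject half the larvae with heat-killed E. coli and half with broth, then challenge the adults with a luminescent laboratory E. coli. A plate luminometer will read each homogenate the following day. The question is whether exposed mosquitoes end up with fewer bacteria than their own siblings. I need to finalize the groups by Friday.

Sibling controls will reduce noise and the luminometer will save time, but neither helps if the treatment does nothing. These animals pupate between exposures, and killed E. coli seems to leave no useful protection afterward. Live cells or beads that cannot be degraded should remove over half the adult load, probably because they are still there.

So my main group gets live, nonluminescent lab E. coli, roughly 34,000 colony-forming units in 69 nL, as early fourth instars. I will plate the inoculum to confirm the dose. Any survivors will emit no light, so they cannot inflate my readings.

I will divide each family among live cells, broth, no injection, killed cells and 1 µm carboxylate-modified beads at 0.2% solids. The persistence idea rests on little evidence, and those last two groups let me examine it here.

I also need to calibrate light against colony counts, then model log signal by treatment, sex and their interaction, with family as a random effect. Finally, I will plate some unchallenged siblings and count hemocytes in others. If bacteria remain or hemocytes are raised, I will call this transstadial immune activation.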